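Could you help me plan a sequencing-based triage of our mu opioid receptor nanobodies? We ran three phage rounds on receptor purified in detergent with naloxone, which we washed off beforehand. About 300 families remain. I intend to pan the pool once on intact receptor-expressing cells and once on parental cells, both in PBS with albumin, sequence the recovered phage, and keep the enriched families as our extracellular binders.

Split the pool and pan in parallel with vehicle, naloxone, an agonist, and at least two other structurally varied antagonists. Some families may recognize the outer face only when a particular drug occupies it, despite your washout. Panning in buffer alone would discard them along with the intracellular binders, and deeper sequencing would not tell the two apart.

If you can afford only two conditions, choose vehicle and naloxone. Don't substitute naltrexone, because one altered substituent can eliminate binding.

Preload cells for 30 minutes at 4°C, starting at 10 µM. Keep occupancy, L/(L + Kd), near 99% during phage incubation and every wash, where L is the ligand concentration. Usually 5 µM suffices. Verify surface expression with a separate tag, and give each condition its own drug-matched parental control.

Retain families specifically enriched in any condition, then titrate purified representatives with and without the relevant drug. Leave the others unassigned until tested on permeabilized cells.

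Your selection did not favor extracellular epitopes, so gains may be modest. Their frequency is poorly known, and your paired pans will provide an estimate.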